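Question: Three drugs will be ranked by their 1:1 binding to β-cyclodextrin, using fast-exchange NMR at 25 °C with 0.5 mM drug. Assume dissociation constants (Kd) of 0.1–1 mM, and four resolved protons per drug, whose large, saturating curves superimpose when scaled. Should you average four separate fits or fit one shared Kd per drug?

Model answer: Either way reduces several probes to one number, which can conceal how much a conclusion depends on the probes chosen. That requires probes that disagree, as they can in amino acid–nucleotide titrations, sometimes enough to overturn a ranking.

Here, curves that superimpose after scaling imply the same Kd. Moreover, cyclodextrin–drug complexes in this affinity range are a case where pooling is supported.

Use the shared fit, which tends to be more precise than averaging. Give each proton its own starting shift and maximum change, and use the quadratic binding equation, since Kd is close to the drug concentration. Rank the three shared values with ordinary replicate or bootstrap intervals.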